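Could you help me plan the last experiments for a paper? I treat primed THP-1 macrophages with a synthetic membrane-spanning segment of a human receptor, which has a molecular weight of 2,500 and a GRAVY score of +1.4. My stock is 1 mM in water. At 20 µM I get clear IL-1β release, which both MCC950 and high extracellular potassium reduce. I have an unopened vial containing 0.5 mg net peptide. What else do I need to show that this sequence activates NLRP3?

A GRAVY score of +1.4 with a water stock stands out. You may be feeding the cells microparticles, which can trigger NLRP3 themselves while making the peptide seem weak. Both your treatments would suppress that response too.

1. Dissolve the unopened vial directly in 200 µL of neat DMSO, giving 1 mM. Spiking the old stock with DMSO is unlikely to rescue it.
2. Pilot 0.1–10 µM for three hours, with extra points around 1 µM and below. Keep every well at 1% DMSO, confirm tolerance, and measure LDH alongside IL-1β. Choose a dose where IL-1β is still rising.
3. Look for particles in both preparations' working dilutions at 200×.
4. Spin 100 µL of each stock at 100 × g for five minutes. Remove the upper 80 µL and restore the remainder to 100 µL with its solvent. Assay equal volumes against unspun stock. Activity shifting to the bottom is particle-associated.
5. Repeat MCC950 (2 µM, one hour beforehand) on both, with a nigericin control, and blot for 17-kDa IL-1β.

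If only the particulate preparation is MCC950-sensitive, suspect an artefact. Reports conflict, so let this comparison decide your claim.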